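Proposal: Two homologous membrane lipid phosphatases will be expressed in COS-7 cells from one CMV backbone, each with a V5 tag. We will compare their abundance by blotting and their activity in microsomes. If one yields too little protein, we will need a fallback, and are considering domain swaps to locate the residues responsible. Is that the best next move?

Review: Your fallback assumes that identical treatment is equally favourable treatment. Candidates often have different optima, and the worse served looks defective. In cell fusion assays, a truncated receptor complemented with a peptide underperforms on the intact receptor's timetable, probably because it needs longer to engage.

Here the backbone could be shortchanging one phosphatase, and your chimeras would then map a construct effect. One vector can limit homologues very unequally, enough to explain an entire expression gap.

First reclone both into a vector with a different 5′ untranslated region, with tags and Kozak sequences unchanged. Compare their normalized ratio across vectors, side by side, from at least two DNA preparations. Reserve swaps for a persistent gap, and assay activity at matched protein levels, even if that takes a different vector for each.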